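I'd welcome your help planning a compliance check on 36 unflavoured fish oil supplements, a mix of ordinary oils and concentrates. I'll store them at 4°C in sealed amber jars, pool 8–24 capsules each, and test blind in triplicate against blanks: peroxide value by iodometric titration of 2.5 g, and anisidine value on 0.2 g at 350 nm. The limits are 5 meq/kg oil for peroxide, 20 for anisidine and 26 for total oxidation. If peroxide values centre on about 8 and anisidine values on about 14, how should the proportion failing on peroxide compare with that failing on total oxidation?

Total oxidation is twice the peroxide value plus the anisidine value, so your typical oil scores about 30. That is 15% above its limit, whereas peroxide is 60% above. At an anisidine value of 14, an oil fails peroxide above 5 but total oxidation only above 6. Failing total oxidation alone requires anisidine above 16 with peroxide at or below 5, which should be less common.

Concentrates do contain more oxidisable material per gram, but your limits apply per mass of oil, so their failures are real failures. Reporting them separately is useful, but including them creates no artefact.

Handling could add peroxide. Amber glass blocks much of the light, but jars still hold oxygen, and pooling exposes oil to air. It would take about 3 meq/kg to lift a borderline oil to your centre, which is unlikely if you keep capsules intact until testing and titrate promptly. Warm them before opening to avoid condensation and redissolve any solidified fat.

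The reagents should contribute little. Blanks cover iodide oxidation and anisidine colour, and reading the unreacted oil solution corrects for pigments. Keep shell fragments and water out. Flavour aldehydes, the major interference with anisidine, are absent from your products.

Expect more products to fail on peroxide than on total oxidation, with considerable overlap. With a moderate spread, rough figures would be 80% (about 29 of 36) versus 60–65% (about 22), although the exact gap depends on the spread and how closely the two measurements correlate.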